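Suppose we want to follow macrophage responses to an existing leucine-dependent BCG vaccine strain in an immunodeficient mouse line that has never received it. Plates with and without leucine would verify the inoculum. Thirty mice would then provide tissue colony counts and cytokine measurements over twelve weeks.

Plating measures growth on one medium, whereas tissue burden reflects multiplication minus removal inside a host. The first therefore cannot determine the second. In Toxoplasma, the auxotroph OMP multiplies and kills Rag1−/− mice without reverting.

It follows that we must test the host itself. Give the intended dose to about four mutant and four wild-type mice, with humane endpoints, watching for all twelve weeks because BCG grows slowly. Count, wash and replate recovered bacteria. Replace the stock if they grow without leucine. If they remain dependent but burdens rise or mice sicken, pilot another dose or strain. Otherwise, enrol the thirty.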